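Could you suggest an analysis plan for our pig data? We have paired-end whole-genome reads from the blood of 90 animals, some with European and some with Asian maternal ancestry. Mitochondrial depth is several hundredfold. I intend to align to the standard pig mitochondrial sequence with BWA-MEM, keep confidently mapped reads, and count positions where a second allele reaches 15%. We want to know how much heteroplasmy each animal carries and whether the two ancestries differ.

Your plan needs one major change: count each pig's sites against a reference from its own maternal lineage. With a single reference, expect the more distant lineage to score higher, possibly by a lot, despite your depth and filters. One untested explanation is that real mitochondrial reads are lost in divergent stretches, leaving a larger share from nuclear copies of mitochondrial DNA.

1. Use your planned alignment to build a coding-region tree and assign lineages. Keep pigs with many mixed sites for now.
2. Pick a complete reference near the root of each major lineage. Avoid gaps, nonsense variants, numerous private mutations and clustered reversions.
3. Map every pig to each reference separately, with identical settings. Keep deduplicated, properly paired primary alignments with mapping quality above 30. Require base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15.
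4. Count mixed and missing coding positions in every alignment. Within each lineage, compare references with a rank test. If both lineages look worse on the other's reference, you have evidence of reference bias.
5. Carry only the lineage-matched alignments forward, and compare European with Asian animals on those.
6. For consensus quality control, exclude pigs whose mixed or missing count exceeds the upper quartile plus 1.5 times the interquartile range. Pool the lineages if their distributions agree, and otherwise set separate limits. Since heteroplasmy is your outcome, report it before and after exclusion.

A difference that vanishes on remapping points to an artifact, though it does not prove that true heteroplasmy is equal. Surviving calls may still be nuclear copies or contamination. Support for this approach comes from one pipeline without independently validated calls, and the effect may be smaller with shallow lineages or a reference that includes nuclear sequence. Step 4 measures it in your pigs.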